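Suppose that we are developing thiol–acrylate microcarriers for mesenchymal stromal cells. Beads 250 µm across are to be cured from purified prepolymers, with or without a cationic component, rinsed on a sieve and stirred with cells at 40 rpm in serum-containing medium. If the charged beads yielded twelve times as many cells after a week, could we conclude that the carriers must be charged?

Notice where purification falls in this sequence. It comes before curing, so whatever fails to join the network meets only a rinse. When a product retains something unfavourable, any feature that lets cells tolerate it will appear indispensable.

On discs of this chemistry, glioblastoma cells colonize rinsed neutral gels poorly, probably because of leachable material, while highly cationic gels escape the penalty. Dialysis followed by disinfection can close a gap as large as the one supposed here. Small beads should clear faster than discs, and stromal cells may truly need help attaching, so this is only a suspicion. Still, we might abandon a perfectly good neutral carrier. All we could claim is that charge helps on beads as prepared.

To go further, divide each formulation three ways: rinsed only, rinsed and given an hour in 70% ethanol, and dialyzed for several days with daily water changes before the same ethanol step. Wash all three times in sterile PBS, equilibrate in medium and seed together. Then calculate the cationic-to-neutral yield ratio for each treatment. If charge is dispensable, purification should drive that ratio toward one by raising the neutral yield.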